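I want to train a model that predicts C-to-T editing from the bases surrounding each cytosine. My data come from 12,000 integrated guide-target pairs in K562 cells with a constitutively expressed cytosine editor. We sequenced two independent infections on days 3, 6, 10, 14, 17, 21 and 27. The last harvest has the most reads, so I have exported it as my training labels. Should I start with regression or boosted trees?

Revisit the labels first, because either model will inherit their errors. By day 27, editing may have dropped and become noisier despite deep coverage, possibly because weakly editing cells have taken over. Plot mean editing at positions 4–8 by day, and correlate replicates and neighboring days. Select the consecutive harvests that agree and sit near the peak. Expect roughly days 10–17, but keep later ones if they hold steady. Within each infection, rebuild every label as summed edited reads over summed total reads from those harvests. Recheck agreement, merge, and correct for guide-target recombination. Then fit regression as a baseline and compare trees on held-out guides.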